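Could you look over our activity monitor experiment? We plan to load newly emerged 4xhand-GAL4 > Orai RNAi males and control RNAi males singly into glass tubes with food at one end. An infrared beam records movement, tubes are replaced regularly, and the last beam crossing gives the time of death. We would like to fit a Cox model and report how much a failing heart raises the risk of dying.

Take both wings off every fly before loading. Orai knockdown with this driver also blisters and tears wings, probably because hand is expressed in the pumps that serve them. Your tubes have food and walls to stick to, and a trapped fly stops crossing the beam just as a dead one does. Controls have sound wings, so the model would assign those extra deaths to the heart.

1. On eclosion day, log wing condition, then clip both genotypes near the hinge under equally brief CO₂. Include flies that look normal.
2. Allow recovery, load the tubes, and count age from eclosion.
3. Load winged flies of both genotypes in parallel, and inspect silent tubes for stuck animals.
4. Estimate the hazard ratio from the wingless groups, stratifying by at least three independent cohorts.
5. Repeat with tinC-GAL4, which leaves wings unharmed.

In vials, keeping the wings can more than double the apparent days lost. That figure is not established for tubes or hazard ratios, so let your parallel groups show the size.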